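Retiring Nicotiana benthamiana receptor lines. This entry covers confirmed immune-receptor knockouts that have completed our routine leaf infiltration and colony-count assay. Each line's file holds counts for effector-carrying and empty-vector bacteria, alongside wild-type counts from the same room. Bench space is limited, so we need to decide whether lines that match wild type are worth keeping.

1. Regrow and infect both genotypes at the usual temperature and 2°C warmer, because backups can hide a loss. Columbia Arabidopsis lacking RPS4 can resist at 22°C, partly through its accession-specific SNC1, yet succumb at 24°C, the better assay temperature.

2. Compare protection between genotypes, using mean log10 empty-vector count minus mean log10 effector count, to separate out basal defense.

3. Require continued wild-type resistance, since excess heat erases the contrast.

4. Repeat before discarding anything. Arabidopsis reports conflict, and any window in Nicotiana needs checking here.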